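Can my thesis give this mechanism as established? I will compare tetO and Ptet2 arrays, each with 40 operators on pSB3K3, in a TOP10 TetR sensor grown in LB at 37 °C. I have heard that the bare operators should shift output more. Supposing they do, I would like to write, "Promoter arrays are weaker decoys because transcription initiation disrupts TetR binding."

No, that sentence turns a possibility into a fact. Bare operators are the stronger decoy at equal operator count under your conditions, but your constructs differ in spacing and flanking DNA as well as promoter activity. Any of these could be responsible, so merely inactivating the promoters may not help. The complete bare-operator design, with varied spacers, works whichever explanation is right. Use it at the shortest adequate length, since surplus sites raise leak and eventually flatten the response.

State the ranking plainly, then write, "This difference may reflect interference from transcription initiation or the arrangement of the sites."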